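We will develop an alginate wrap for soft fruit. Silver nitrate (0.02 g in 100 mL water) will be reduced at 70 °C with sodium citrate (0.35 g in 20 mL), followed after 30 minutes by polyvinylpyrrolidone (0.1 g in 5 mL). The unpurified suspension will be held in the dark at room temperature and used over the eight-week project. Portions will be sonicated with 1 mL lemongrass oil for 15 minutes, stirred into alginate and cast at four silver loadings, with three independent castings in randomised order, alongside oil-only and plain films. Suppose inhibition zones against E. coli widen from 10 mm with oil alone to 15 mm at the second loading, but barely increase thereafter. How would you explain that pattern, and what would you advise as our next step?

One silver stock serves for eight weeks, so its stability deserves a moment's thought. It is dilute, at roughly 0.1 mg silver per mL, protected by both excess citrate and polyvinylpyrrolidone, and kept dark. Such suspensions generally last for months. Randomised casting also means that any slow clumping would add scatter across loadings, so it would not explain a consistent plateau.

The pattern most likely shows silver adding antibacterial activity to the oil, followed by the usual diminishing returns of a diffusion assay. The particles largely remain in the alginate, while released silver ions spread into agar and are bound by chloride and proteins. Their concentration drops steeply with distance, so extra silver moves the inhibitory boundary very little. Similar zones need not mean similar killing at the film surface.

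Take the second loading forward as the lowest that gives nearly the full zone. Test it on fruit against oil-only and plain wraps, measuring microbial counts, mould, weight loss and silver migration into the fruit during storage.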